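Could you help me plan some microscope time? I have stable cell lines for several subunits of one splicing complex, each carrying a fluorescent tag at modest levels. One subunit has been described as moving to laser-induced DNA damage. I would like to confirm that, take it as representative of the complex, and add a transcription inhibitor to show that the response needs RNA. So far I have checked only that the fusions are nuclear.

Only molecules that are available can gather at a laser track within minutes. A modestly expressed splicing factor may be almost fully engaged in its usual work, so be prepared for little response in untreated cells and a clearer one after inhibition. As an approximation before saturation, enrichment follows site abundance × affinity × free fraction, and your inhibitor could change both the first and last terms.

Before booking, find out how strongly the published construct was expressed. A stripe obtained by transient transfection may depend on a surplus that your lines lack.

Spend the first session on expression. Image each line beside cells carrying roughly two to four times as much fusion, and save a pre-damage brightness for every nucleus. Confirm that the tag alone does not accumulate.

In the second session, divide each modest line among vehicle, 50 μM DRB to inhibit transcription, and 100 nM spliceostatin A to inhibit splicing. Stagger dosing so each dish gets about an hour. Day-long treatment risks depleting repair factors, including RAD51.

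In both sessions, keep the laser dose fixed and acquire immediately. After removing background, plot R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Unirradiated areas tell you how far R must rise above one to count as recruitment, or drop below it to count as exclusion.

Use the third session to photobleach undamaged nuclei. If higher expression and both drugs uncovered a stripe, quicker recovery after treatment supports a limiting free pool. If the protein becomes more mobile yet recruits less at similar damage, transcription-dependent sites are more likely.

Please run every subunit. Within U2, inhibition reveals SNRPA1 recruitment but deepens SF3A3 exclusion, so no member can speak for a complex. The availability model comes from a single recruited protein in a single cell type and remains a hypothesis for yours. Report any induced stripe with its conditions, since the native protein may not normally accumulate.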